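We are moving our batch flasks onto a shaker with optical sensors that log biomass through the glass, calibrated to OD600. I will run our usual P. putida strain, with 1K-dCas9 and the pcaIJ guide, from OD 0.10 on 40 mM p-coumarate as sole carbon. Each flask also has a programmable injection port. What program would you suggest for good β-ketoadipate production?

Most people would inject IPTG at time zero and walk away. With this strain and medium, that favors biomass at the expense of β-ketoadipate, however the flasks are monitored. Inducing in early exponential phase delivers more product.

Use the sensors to catch that moment, checking by hand that they resolve such low densities. Expect it near 14 hours, but tie the injection to growth. Program the port to deliver IPTG to 0.25 mM upon a sustained rise to OD 0.12, and collect the broth when no p-coumarate remains.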